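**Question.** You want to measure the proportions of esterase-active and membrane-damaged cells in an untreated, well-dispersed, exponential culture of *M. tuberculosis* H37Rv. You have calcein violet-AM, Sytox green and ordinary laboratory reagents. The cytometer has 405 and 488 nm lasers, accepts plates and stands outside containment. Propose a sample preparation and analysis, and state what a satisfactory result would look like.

**Model answer.** The cells must be killed before a property of living cells is read. It is tempting to abandon direct measurement or budget for heavy losses, but a detector needs only its label to last, and physically retained labels often do. Nematodes dipped in nearly boiling water, for example, die while their membrane-anchored fluorescent proteins generally stay bright.

Here formaldehyde would do the killing, and the retained label is calcein. Assuming that it enters poorly and then leaks away would put the baseline some 25–30 points too low.

In practice it loads well and both stains withstand fixation, although the reason is unknown. Dissolve a vial of calcein violet-AM freshly in 25 µl DMSO, and add 0.5 µl to 100 µl of dilute culture with 0.2 µM Sytox. Incubate for an hour at 37°C in darkness, pellet, and resuspend in buffered 4% formaldehyde for 30 minutes. Validate inactivation locally before removing samples.

Use unstained cells for the calcein threshold, but fit the Sytox boundary around the stained live population. A satisfactory result is about 90–95% calcein-only and 0–5% Sytox-only. At 60–70%, look for a misplaced gate or ageing, double-positive cells.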